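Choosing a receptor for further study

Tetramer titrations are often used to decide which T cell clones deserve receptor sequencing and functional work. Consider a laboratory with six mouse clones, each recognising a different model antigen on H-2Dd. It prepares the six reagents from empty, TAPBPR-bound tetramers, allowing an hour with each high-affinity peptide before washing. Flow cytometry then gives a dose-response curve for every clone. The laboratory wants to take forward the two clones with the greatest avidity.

Most people would simply rank the half-maximal staining concentrations. Those values, however, partly reflect unfinished loading. H-2Dd exchanges TAPBPR for peptide slowly, and bound chaperone survives washing, making avidity appear some two to three times lower. This factor is known for only one peptide and cannot serve as a common correction.

Remake each reagent with ten moles of peptide per mole of MHC monomer, incubating overnight at 4 °C. Wash, then verify by SDS-PAGE against an unloaded control that TAPBPR (45–50 kDa) is gone. Choose the clones from fresh titrations with these reagents.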